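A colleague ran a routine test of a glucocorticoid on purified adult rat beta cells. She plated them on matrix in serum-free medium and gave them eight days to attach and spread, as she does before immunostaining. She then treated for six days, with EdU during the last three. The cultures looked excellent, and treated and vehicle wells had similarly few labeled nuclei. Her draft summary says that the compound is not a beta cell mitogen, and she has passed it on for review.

The conclusion does not follow, because the cultures were eight days old at first dose. Under these conditions, beta cells can lose their proliferative response to glucocorticoids by day 6 and still look excellent. The summary should read: "No increase when started on day 8; inconclusive because cells may have lost responsiveness." Extra wells or a longer pulse would not repair this.

She can keep her day 14 endpoint by treating for longer, since early and uninterrupted exposure sustains recruitment for about two weeks. I recommend this repeat.

1. Plate on 804G matrix in Ham's F10 containing 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX.
2. Count baseline live cells on day 1. That day, start her compound, vehicle, and 0.1–1 µM 6α-methylprednisolone as a positive control. Day 3 is the latest acceptable start.
3. Renew medium and treatments every three days.
4. Label with 10 µM EdU on days 11–14. In any shorter version, leave at least two days between first dose and EdU, because the first cells reach S phase at around 72 hours.
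5. Count live cells over entire parallel wells with Hoechst and propidium iodide. Calculate treated/vehicle and treated/baseline ratios, since DNA synthesis does not guarantee expansion. The positive control should reach roughly 1.5-fold.
6. From the same preparations, also treat one set on days 1–7 and another on days 8–14. Label each for its last 72 hours alongside vehicle wells of the same age, and compare EdU fractions.

If only the early set responds, timing accounts for her first result. If nothing responds, she should examine dose, glucose and EdU detection.

The window rests on limited evidence, its cause is unknown, and starts on days 4 and 5 are untested. She should compare start days afresh if she changes medium or moves to intact islets.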